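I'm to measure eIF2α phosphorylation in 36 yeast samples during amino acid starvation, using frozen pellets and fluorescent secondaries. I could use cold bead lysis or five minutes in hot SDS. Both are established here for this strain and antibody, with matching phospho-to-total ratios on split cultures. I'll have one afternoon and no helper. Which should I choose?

An extraction stands between the modification and my measurement, and a preparation can lose one epitope's signal while the protein still looks fine. Hot SDS can do that to phosphoserine 97 of Cdc34, even with inhibitors. If it did so here, I'd underestimate the starvation response.

But that would require my signal to fare worse in hot SDS than in a cold extract, and the matching ratios say it doesn't. They apply to my site, strain and antibody, so I have nothing to retest.

Hot SDS also stops phosphatases quickly and spares me 36 bead lyses. I'll heat the pellets at 95°C for five minutes, clear the extracts and load equal amounts.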